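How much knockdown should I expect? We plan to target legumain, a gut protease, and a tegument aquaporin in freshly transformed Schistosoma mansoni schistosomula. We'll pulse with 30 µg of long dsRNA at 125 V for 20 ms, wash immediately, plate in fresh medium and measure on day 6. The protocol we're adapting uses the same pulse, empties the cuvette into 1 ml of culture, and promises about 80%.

Best answer: You're borrowing a number from a procedure that differs from yours in how long the exposure lasts. An effect size belongs to everything that was done, including things nobody counted as treatment. Drop one of those and the number may go with it.

In your source, the uncounted treatment is the 30 µg/ml left in the well. Your wash removes it, so expect about 0–15% for legumain and about 50% for the aquaporin. You might then decide that legumain resists RNAi, when the gap reflects delivery.

Continued soaking appears to be the main way that long dsRNA silences these larvae, and it gives more than 75% in both tissues without any pulse. Ingestion is the likely reason, as dsRNA reaches the gut within 90 minutes of transformation.

To approach the promised figure, omit the electroporation and keep 30 µg/ml dsRNA in the culture for six days. This isn't a universal finding among labs, so compare soaking with your washed version on both genes first, giving each an irrelevant-dsRNA control.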